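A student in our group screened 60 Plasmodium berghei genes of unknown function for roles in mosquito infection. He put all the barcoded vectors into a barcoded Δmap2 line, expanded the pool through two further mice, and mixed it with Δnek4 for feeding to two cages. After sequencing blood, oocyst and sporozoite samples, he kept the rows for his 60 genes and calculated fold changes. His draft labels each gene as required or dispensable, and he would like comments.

The most useful row is the one he discarded. Each mutant carries exactly one background and one target barcode, so the background should supply 50% of reads if it is neutral after fertilization. With Δmap2, expect that in blood but a lower, unstable share in oocysts and sporozoites. Poor sporozoite development is suspected. Omitting background reads prevents inflated target frequencies, but hides this warning and cannot remove genetic interactions. He should restore the row, regard his calls as provisional, and proceed as follows.

1. Use Δhap2 for the repeat, piloting the Δnek4 cross through to glands. This preference rests on little evidence, and the size of the Δmap2 effect may differ between laboratories.
2. Collect blood from day 5 after transfection, once selection has cleared parasites without a target barcode. Dissect midguts about 12 days and glands 21 days after feeding.
3. Calculate background / (background + target) reads for every replicate and stage. This decides whether the screen can be trusted. If mosquito values fall or scatter beyond the blood replicates, change donors, and do not assume a sequencing fault.
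4. Split the genes into pools of about 30, each with four replicates of about 50 mosquitoes, because only around 20 oocysts form per mosquito. Keep mouse passages to a minimum, and distrust mutants starting below about 1%.
5. Express each target as a fraction of target reads, then divide its oocyst and sporozoite frequencies by its frequency in the blood those mosquitoes drank.
6. Verify that known transmission-defective knockouts are depleted. Run the pool in wild-type parasites to detect background interactions in blood, and confirm hits with clonal knockouts.

He should also withdraw the label "dispensable". The male's intact allele can rescue genes expressed from the zygote onward. In addition, oocyst barcodes measure DNA, so a mutant that replicates its genome without making sporozoites will appear normal until the gland sample.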